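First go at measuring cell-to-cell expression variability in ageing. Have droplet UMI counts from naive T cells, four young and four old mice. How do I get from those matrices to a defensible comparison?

Estimate variability within each mouse, correct for mean expression and depth, and compare four mice against four. The animal is your replicate.

Start by removing doublets and damaged cells, then isolate truly naive cells, keeping CD4 and CD8 separate. Check Sell, Ccr7, Cd44 and Ccl5 carefully, because virtual memory cells accumulate with age and can masquerade as increased noise. Downsample to matched UMI depth and equal cell numbers, ideally at least 500 per mouse.

Keep genes averaging roughly 0.5 UMIs per cell or more. With every cell at equal depth, technical variance roughly equals the mean (Poisson), so score each gene per mouse as (variance − mean)/mean² on unlogged counts. This baseline may not hold everywhere, so check that weakly expressed genes sit near it in every mouse.

Compare ages with limma at 5% FDR. Flag genes whose means also change. Residuals from scran's modelGeneVar show gene-specific changes, but its fitted trends include biological variation and can absorb a global shift. Test for that using each mouse's median score and median cell distance from its centroid, on one shared gene set. BASiCS is a slower alternative when you want uncertainty on residual overdispersion. Run it without spike-ins, which can overstate droplet noise.

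Plot all eight mice with effect sizes, and check that results survive different QC thresholds. Splitting each mouse's cells randomly in half shows your estimation noise. Power is limited: an exact two-sided permutation test cannot go below about 0.03.

Before any of this, check whether young and old were processed together. If age coincides with batch, you will need a balanced repeat.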